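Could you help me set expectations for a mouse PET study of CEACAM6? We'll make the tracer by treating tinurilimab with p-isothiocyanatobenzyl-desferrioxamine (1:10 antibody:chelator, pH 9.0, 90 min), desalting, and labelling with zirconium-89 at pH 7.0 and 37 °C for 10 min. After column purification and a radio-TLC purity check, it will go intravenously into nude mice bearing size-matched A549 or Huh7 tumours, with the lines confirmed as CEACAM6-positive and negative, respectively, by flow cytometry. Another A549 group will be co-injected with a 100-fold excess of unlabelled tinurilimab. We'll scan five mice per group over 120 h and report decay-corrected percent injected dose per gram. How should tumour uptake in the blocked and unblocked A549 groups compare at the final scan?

Tumour signal at 120 h combines CEACAM6-bound tracer, zirconium retained after internalisation, and nonspecific antibody in blood and leaky tumour tissue. Unlabelled tinurilimab competes for the antigen-dependent part, so the comparison rests on whether it occupies enough sites without greatly increasing tracer delivery.

One risk is incomplete saturation. If the tracer dose is roughly 5 to 20 µg, a 100-fold excess supplies 0.5 to 2 mg, giving initial plasma concentrations in the micromolar range. That is far above typical antibody dissociation constants, and the competitor circulates alongside the tracer for days. Abundant antigen and turnover could leave the block partial, but are unlikely to erase it.

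Another is that the excess could saturate an antigen sink elsewhere, raising blood activity enough to increase tumour uptake. Mice lack CEACAM6, however, so there is no normal-tissue target sink. Antigen shed by the xenograft would have to clear much of the unblocked tracer to reverse the comparison, which is unlikely with modest tumours. Heart blood-pool activity on the same scans would reveal such a difference.

The blocked A549 tumours should therefore show clearly lower uptake at 120 h, as a rough estimate half or less of the unblocked value. Uptake should fall towards the Huh7 level without necessarily matching it, because the lines differ in vascularity. A residual of roughly a few percent injected dose per gram is expected from nonspecific IgG accumulation.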